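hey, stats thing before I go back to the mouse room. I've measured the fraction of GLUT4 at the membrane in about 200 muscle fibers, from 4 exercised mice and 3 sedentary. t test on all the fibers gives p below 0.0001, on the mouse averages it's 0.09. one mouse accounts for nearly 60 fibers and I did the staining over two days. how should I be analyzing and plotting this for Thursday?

Use the mouse as your unit, so n is 4 versus 3 and p is 0.09. Fibers from one animal aren't independent, which makes the tiny p value misleading.

- Run Welch's t test on the mouse means and report the difference with its 95% confidence interval. Averaging also stops the 60-fiber mouse from dominating. A mixed model with mouse as a random effect should give a similar answer.
- Check staining day. If both groups were stained on both days, include day as a factor. If each group had its own day, you can't separate exercise from staining and should restain together.
- Make a SuperPlot, with faint fiber dots colored by mouse and large mouse means on top.

On Thursday, call it suggestive but inconclusive. More mice will help far more than more fibers.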